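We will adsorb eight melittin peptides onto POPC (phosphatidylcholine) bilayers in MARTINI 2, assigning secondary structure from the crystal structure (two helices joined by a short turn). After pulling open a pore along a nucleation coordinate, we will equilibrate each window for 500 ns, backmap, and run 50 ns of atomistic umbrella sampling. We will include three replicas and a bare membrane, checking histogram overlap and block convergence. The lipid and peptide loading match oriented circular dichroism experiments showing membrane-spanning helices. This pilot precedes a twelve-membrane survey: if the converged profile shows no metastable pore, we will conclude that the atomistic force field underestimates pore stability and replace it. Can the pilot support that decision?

A missing pore can be blamed on the atomistic force field only if the atomistic simulations sampled the peptide arrangements that would stabilize one. Matching the experimental lipid and loading removes an obvious mismatch, and the bare membrane provides a baseline for the cost of opening a pore.

Backmapping works well when the coarse-grained stage gets the slow variables right and only fast ones remain to relax. Water and local lipid packing can adjust within 50 ns. Peptide insertion, reorientation and refolding can take microseconds or longer, so these will largely be inherited from MARTINI.

The next step is therefore to establish what controls them there. In MARTINI 2, secondary structure is a fixed input that sets both backbone stiffness and backbone bead polarity. Assigning a turn makes the middle of melittin more flexible and more polar than a helix, and it stays so in every environment. A real peptide can adjust its hydrogen bonding as it enters the bilayer, but this one cannot. The assignment could thus favour bent peptides that stay at the surface or drape over the pore rim instead of spanning it, although results on this effect differ between laboratories. Equilibrating for 500 ns cannot correct a preference built into the model.

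Nor does the pulling ensure insertion, since the nucleation coordinate describes a polar defect through the membrane and does not specify where the peptides sit. A poorly lined pore could then be carried into every atomistic window and appear unstable even with an accurate force field.

The planned checks would not necessarily detect this. Histograms can overlap and blocks can agree while the peptides remain trapped, and all three replicas share the same assignment. The dichroism indicates that spanning helices are the relevant state, but nothing in the protocol ensures that they are sampled.

The pilot therefore cannot yet justify replacing the force field. Add one set of windows prepared with a continuous helix assignment and peptides initially spanning the pore, then backmap and sample without structural restraints, tracking tilt and bending. If a metastable pore appears or the profiles disagree, the preparation needs fixing before the survey. The force field becomes a reasonable suspect only if properly lined pores also prove unstable and both routes agree.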